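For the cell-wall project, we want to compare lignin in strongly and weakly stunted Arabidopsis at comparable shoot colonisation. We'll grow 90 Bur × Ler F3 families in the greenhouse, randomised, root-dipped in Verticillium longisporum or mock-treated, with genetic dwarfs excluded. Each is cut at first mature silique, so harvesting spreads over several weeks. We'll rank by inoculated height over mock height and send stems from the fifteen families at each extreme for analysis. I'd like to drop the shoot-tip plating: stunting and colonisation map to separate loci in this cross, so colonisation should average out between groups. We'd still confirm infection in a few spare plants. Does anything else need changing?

Root-dipping delivers the fungus, but it also wounds roots and gives each plant a somewhat different effective dose. Mock dipping accounts for the wounding. It cannot account for uneven establishment, and ranking by height ratio could collect lightly infected families at the weakly stunted end. A few spare plants would show that the inoculum worked without revealing how much fungus reached the stems being compared.

Cutting at first mature silique matches developmental stage, which is sensible for lignin, but it also sets how long the fungus has to spread. With harvests weeks apart, families differ in infection time and in the greenhouse conditions they meet while bolting, when Verticillium tends to move into the shoot. Development rate can also affect stunting, since an early stem elongates at a different point in the infection from a late one. Selecting height extremes could therefore select early and late families, and with them different fungal loads. Randomising bench positions does not break that connection, because flowering time travels with the family.

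Separate mapped loci tell me that stunting and colonisation can be uncoupled, which makes this cross useful. They do not establish that the traits are independent in selected tails, given shared influences such as dose and development. Fifteen families per group will reduce chance imbalance but not a systematic one. Since vascular infection can itself alter lignification, unequal colonisation could produce the very difference being sought.

Inherited stature concerns me less, because dwarfs are excluded and each family is scaled to its own mock height. Plating consumes only the shoot tip, leaving the stem for chemistry. It does need fresh tissue, however, and the extreme families will not be known until the last harvest, so it cannot be postponed until after ranking.

I would keep the shoot-tip plating for every inoculated family at harvest. If the two tails show similar colonisation, I would send them as planned. If they differ, I would choose strongly and weakly stunted families matched for colonisation, accepting a smaller height contrast or fewer families to keep the intended comparison.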